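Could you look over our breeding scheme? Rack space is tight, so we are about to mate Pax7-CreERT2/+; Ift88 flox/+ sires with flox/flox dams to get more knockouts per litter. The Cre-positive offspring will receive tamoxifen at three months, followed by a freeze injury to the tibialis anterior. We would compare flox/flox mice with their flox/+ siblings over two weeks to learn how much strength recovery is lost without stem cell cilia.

I would change the dams, because this cross produces no +/+ offspring. All your controls would lose one Ift88 copy in their muscle stem cells, which can itself reduce ciliation and slow repair. You would be comparing full loss with partial loss. If heterozygotes have half the knockout deficit, you would see half the effect and need about four times as many mice.

Use flox/+ dams instead. Give tamoxifen to the Cre-positive +/+ and flox/flox littermates and make that your main comparison. Measure tetanic force before injury and at one and two weeks, relative to each mouse's starting value. Use a pilot to set n ≈ 16(SD/difference)² per group for 80% power at 5% significance, and allow about 8n pups.

The evidence on heterozygotes is sparse, and their deficit in your muscle is uncertain. If space allows, keep at least four as their own group and compare their force recovery and percentage of ciliated stem cells with the other genotypes. Otherwise, save space by leaving them out.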